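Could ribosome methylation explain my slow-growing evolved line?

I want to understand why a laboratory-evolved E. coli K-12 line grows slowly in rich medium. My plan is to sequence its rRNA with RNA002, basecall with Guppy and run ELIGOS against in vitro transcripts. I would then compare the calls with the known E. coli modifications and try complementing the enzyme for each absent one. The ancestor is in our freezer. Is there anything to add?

Fully normal ribosomes can give an incomplete set of ELIGOS calls. In at least one wild-type strain, your setup detects 23S m6A2030 while passing over m6A1618, the three m5C positions and 16S m4Cm1402. You could end up complementing enzymes that work perfectly well.

So thaw the ancestor and sequence replicates exactly as you do the evolved line. What gets detected is not consistent between labs, and you need to see it for yourself.

For each absent site, make sure the evolved line has at least 20 reads. Randomly reduce every ancestral replicate to that number and run them one by one against the transcripts. Look 10 bases upstream and downstream for shifted signal or spillover. A site that is always called, with no neighbour accounting for it, is a candidate loss. Anything else remains undetermined and needs another technique.

If A2030 qualifies, suspect reduced RlmJ methylation and run SELECT qPCR on both strains. Use 100 ng of total RNA, normalise to a nearby unmodified A, and score methylation as a delay of at least one cycle relative to unmodified RNA. Complement rlmJ if the ancestor scores as methylated and the evolved line does not.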